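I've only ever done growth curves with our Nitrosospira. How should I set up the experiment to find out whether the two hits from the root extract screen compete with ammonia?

Measure short-term nitrite production by washed cells across a grid of ammonium and inhibitor concentrations. A competitive inhibitor loses potency as ammonium rises.

1. Harvest in late exponential phase, wash twice and resuspend in ammonium-free medium with 20 mM HEPES at pH 7.5. Hold pH constant, because it sets free ammonia.
2. Run a pilot at growth temperature to estimate Km (without solvent) and each IC50, starting with tenfold concentrated cells. Aim for linear rates with under 10% of the ammonium consumed.
3. Cross seven ammonium concentrations, from about 0.2 to 10 times Km, with inhibitor at 0, 0.5, 1 and 3 times IC50, in triplicate. Dissolve the hits directly in medium if you can, since even 0.1% DMSO can lower both apparent Km and Vmax without affecting growth, muddying the pattern. Otherwise keep solvent minimal and equal. Its effect may not hold for your strain, so check by running solvent-only and solvent-free curves side by side.
4. Sample four or five times over an hour and measure nitrite with Griess reagent. Include nitrite standards containing each hit, as plant compounds can interfere.
5. Fit competitive, noncompetitive, uncompetitive and mixed models by nonlinear regression, and repeat with three cultures. Higher apparent Km with unchanged Vmax supports competition, though it doesn't prove active-site binding.

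Before the full grid, preincubate cells with each hit for 30 minutes, wash, and compare with cells treated identically without the hit. Poor recovery suggests inactivation, so measure inhibition over time instead. Also try 0.2 mM hydroxylamine as substrate: if nitrite production is unaffected by the hit, ammonia monooxygenase is the likely target.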